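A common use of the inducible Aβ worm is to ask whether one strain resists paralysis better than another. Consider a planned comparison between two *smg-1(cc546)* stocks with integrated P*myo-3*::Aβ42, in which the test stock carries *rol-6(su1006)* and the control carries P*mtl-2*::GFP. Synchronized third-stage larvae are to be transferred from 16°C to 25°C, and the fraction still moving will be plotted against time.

Choose the control by its co-injection marker. Although their abnormal movement might suggest earlier failure, Rollers paralyze later than intestinal GFP strains with the same construct. The delay is known only anecdotally and its cause is unsettled, but it can pass for resistance.

Replace the GFP control with a Roller control, and assay the pair together several times. Compare total Aβ by 6E10 immunoblot 24 hours after transfer, normalizing whole-lane signal to total protein. If the levels differ, select better-matched lines before reporting resistance.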